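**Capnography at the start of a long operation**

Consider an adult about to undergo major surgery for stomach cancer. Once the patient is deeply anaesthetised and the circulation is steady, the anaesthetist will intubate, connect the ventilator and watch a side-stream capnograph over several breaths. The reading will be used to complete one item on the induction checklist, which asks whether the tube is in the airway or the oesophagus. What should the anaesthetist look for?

The anaesthetist should look for a sustained carbon dioxide waveform that rises with each expiration, falls with each inspiration and keeps its height over successive breaths.

Extra care is needed when the height of that waveform is used to estimate arterial PCO2. Because of dead space, it is typically 5–6 mm Hg too low under anaesthesia. In stable patients having this sort of surgery, pausing for 10 seconds at end-inspiration and then allowing a 4-second expiration yields a value about 1–2 mm Hg above arterial, though individual errors can reach about 8.

The checklist, however, asks only where the tube is. Ventilated lungs deliver carbon dioxide breath after breath, whereas an oesophageal tube gives a flat or rapidly fading trace. A shortfall of a few millimetres of mercury does not blur that distinction, and a breath hold would add nothing.

Ventilate normally, confirm the sustained trace, check tube depth in the usual way and secure the tube. If the trace is absent or fades, treat the tube as misplaced and act immediately.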